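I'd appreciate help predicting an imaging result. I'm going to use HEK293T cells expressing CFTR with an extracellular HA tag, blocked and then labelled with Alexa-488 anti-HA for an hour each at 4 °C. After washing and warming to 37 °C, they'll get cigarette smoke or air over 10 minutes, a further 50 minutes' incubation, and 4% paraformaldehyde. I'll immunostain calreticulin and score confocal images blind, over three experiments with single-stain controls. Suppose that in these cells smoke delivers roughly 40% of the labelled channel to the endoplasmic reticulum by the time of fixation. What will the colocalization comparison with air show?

During the two hours at 4 °C, a surface CFTR molecule is essentially stationary and acquires antibody, while newly made channel inside the cell remains unlabelled. The green signal therefore starts with almost no ER contribution. On warming, endocytosis resumes within minutes in both groups.

Could rewarming, bound antibody and air exposure themselves send the channel to the ER? Internalized CFTR normally enters early endosomes and mostly recycles, with some passing to lysosomes. Antibody cross-linking may favour uptake and degradation, and air puffs may briefly cool the cells or shift their pH, but none of these provides an efficient route to the ER. To erase the contrast, the control would need ER delivery approaching 40%, whereas a few percent is a more plausible rough estimate. Endosomes lying beside ER tubules will add some apparent overlap.

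The label must also survive the journey. Over the hour at 37 °C, the tag faces mildly acidic compartments, but high-affinity anti-HA should largely remain bound, and Alexa-488 is insensitive to that pH range. Loss would have to be extensive to hide a shift this large. Paraformaldehyde then fixes the complex in place before permeabilization for calreticulin staining.

Smoke-exposed cells should show clearly greater colocalization with calreticulin than air controls, with a weaker surface rim and more reticular and perinuclear green signal. Air controls should retain mainly surface and endosomal labelling, with low overlap. The overlap will be partial, since about 60% of the label lies elsewhere, and the coefficient need not equal 0.4.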